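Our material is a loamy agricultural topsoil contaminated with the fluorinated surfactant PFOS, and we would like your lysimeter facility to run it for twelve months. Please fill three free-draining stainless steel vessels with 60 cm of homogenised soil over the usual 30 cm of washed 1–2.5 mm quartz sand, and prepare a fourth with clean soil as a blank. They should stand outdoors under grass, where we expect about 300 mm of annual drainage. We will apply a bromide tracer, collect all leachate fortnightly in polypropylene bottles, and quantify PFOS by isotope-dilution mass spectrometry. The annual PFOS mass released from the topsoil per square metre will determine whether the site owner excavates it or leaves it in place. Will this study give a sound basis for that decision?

Some PFOS will stick to steel and polypropylene, but their areas are small relative to the 300 litres draining through each square metre, so those losses should be minor. The blank covers background contamination, and isotope dilution corrects analytical recovery. Homogenising the soil and placing it over coarse sand will alter flow and keep its base wetter, although water will still contact plenty of contaminated soil and emerge at a broadly realistic concentration.

That water must then cross the sand, which binds PFOS only weakly. However, 30 cm amounts to roughly 480 kg per square metre. Even an illustrative partition coefficient of 0.1 litres per kilogram would store the PFOS from 48 litres of leachate, about a sixth of the year's drainage.

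The sand will also be mostly drained, and PFOS is a surfactant that collects where air meets water. Grains this size offer about 2,000 square metres of surface per cubic metre, so their water films could provide up to 600 square metres of interface beneath each square metre of soil. Taking a plausible interfacial coefficient of 0.05 to 0.5 litres per square metre for dilute PFOS, we get storage equivalent to another 30 to 300 litres. Together, these could delay arrival by three months to more than a year. Bromide ignores both kinds of surface, so its recovery could look excellent while much of the released PFOS remained in the sand.

As designed, the study carries a serious risk of understating release and wrongly favouring leaving the soil in place. The size of the shortfall is uncertain, but we can be fairly confident it is too large to ignore. We should run the lysimeters with one addition, sampling the full sand depth in layers at twelve months, including the blank, and extracting its PFOS. Adding that stored mass to the leachate total gives the release from the topsoil on which the owner should decide.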